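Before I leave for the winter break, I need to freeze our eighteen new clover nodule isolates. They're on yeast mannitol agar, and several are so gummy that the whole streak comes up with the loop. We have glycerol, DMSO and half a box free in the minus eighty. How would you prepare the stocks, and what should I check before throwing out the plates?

I'd freeze them in 20% glycerol, two vials each. Those 36 vials should fit in half an 81- or 100-place box, and there is no need for DMSO. The gum does no harm.

1. Check each plate for a single colony type. Restreak doubtful ones now, allowing three to five days at 28 °C. If time is short, freeze them anyway and label them as unpurified.
2. Mix three parts sterile yeast mannitol or TY broth with two parts sterile 50% glycerol, and put 1 ml in each labelled cryovial.
3. Add a generous loopful or two of fresh growth and vortex. For gummy isolates, use a sterile swab or work the mass against the tube wall. A few clumps are fine.
4. Leave the vials for about 15 minutes, mix again and put them at minus eighty.
5. After at least a night, scrape a little from each isolate's frozen stock onto yeast mannitol agar without thawing the vial.

Discard the originals only once those streaks show good growth with the expected, uniform appearance. Clover rhizobia usually take three to five days, so heavy overnight growth suggests a contaminant. Congo red in the agar helps, as rhizobia generally take up little dye, though only a nodulation test will show that they nodulate clover.

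If the slime is unmanageable, regrow on TY with calcium chloride, where they make much less. You can also mix 600 µl of a fresh TY culture with 400 µl of 50% glycerol.

If you can't finish the revival check before leaving, seal the plates and keep them at 4 °C, where they should last the break. Put the duplicate set in another freezer if anyone can spare the room.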